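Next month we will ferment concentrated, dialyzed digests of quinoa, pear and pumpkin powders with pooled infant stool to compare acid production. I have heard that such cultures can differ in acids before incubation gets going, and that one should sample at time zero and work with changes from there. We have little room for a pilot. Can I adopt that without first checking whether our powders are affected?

Yes. These cultures often do start at different acid concentrations, even after 24 hours of dialysis, and endpoint subtraction carries the difference into your result. A baseline is cheap, and it shows you whether your powders are affected. Sample each vessel, including the water control, immediately after inoculation. The sensible correction to begin with is C(t) − C(0) for each food minus the same quantity for the control, which measures net change rather than total production. Skip the pilot, take the baselines and report them with the corrected values.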